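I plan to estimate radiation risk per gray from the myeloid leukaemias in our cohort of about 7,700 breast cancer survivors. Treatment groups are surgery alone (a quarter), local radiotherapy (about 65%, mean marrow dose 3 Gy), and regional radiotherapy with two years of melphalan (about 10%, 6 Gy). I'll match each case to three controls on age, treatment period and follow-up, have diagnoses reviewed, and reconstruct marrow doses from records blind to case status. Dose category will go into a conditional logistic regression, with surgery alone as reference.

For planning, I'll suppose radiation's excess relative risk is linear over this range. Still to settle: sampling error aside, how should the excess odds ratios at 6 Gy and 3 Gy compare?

Let's put the radiation-only prediction on the board first. Leukaemia is rare, so the odds ratio approximates relative risk, which we write as 1 + βD. The excesses are then 3β and 6β, a ratio of two, provided dose is the only relevant difference between groups.

Now we follow a marrow stem cell. In a woman given local radiotherapy, it may be irradiated over several weeks, and it repairs, dies or survives with damage. In a woman in the 6 Gy group, it also meets melphalan, course after course, for two years. Its DNA is repeatedly alkylated and crosslinked, its neighbours die, and it is driven to repopulate the marrow, favouring damaged clones that tolerate the drug. This is a well-established route to myeloid leukaemia, typically within about five to ten years.

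Could that be small enough to ignore? Suppose, purely for illustration, that β is 0.5 per gray, giving excesses of 1.5 and 3. If melphalan merely tripled risk, the upper odds ratio would go from 4 to 12, and its excess of 11 would be about seven times the lower one. Prolonged melphalan can plausibly raise risk roughly tenfold or more, so it is likely to dominate even if the effects only add. Our matching and blinded dosimetry cannot remove it, because the 6 Gy category and melphalan identify the same women.

We should therefore expect the excess odds ratio at 6 Gy to be far more than twice that at 3 Gy, mimicking upward curvature and inflating risk per gray. Adding a melphalan term to these categories won't separate the effects, since they are collinear. We should estimate the radiation slope from the surgery-only and local radiotherapy patients, using individual marrow doses and controls drawn from those groups, and report the regional group as the combined effect of radiation and melphalan.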